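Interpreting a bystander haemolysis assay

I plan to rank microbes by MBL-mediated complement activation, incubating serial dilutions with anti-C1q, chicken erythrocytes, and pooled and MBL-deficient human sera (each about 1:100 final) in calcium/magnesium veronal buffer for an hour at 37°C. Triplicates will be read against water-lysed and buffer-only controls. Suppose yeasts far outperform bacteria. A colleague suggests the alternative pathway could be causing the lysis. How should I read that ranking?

The signal begins with MBL binding a microbe and its associated proteases cleaving C4 and C2. Antibody could feed the same convertase, but anti-C1q blocks that route. The alternative pathway could enter at C3, and yeast walls are good activators of it, so your colleague's suggestion is reasonable. However, that pathway depends steeply on concentration and generally needs roughly 5–10% serum or more. You have 1%, or 2% where the sera are combined, at which the lectin pathway still works well. To explain a large yeast advantage, the alternative pathway would have to dominate where it is barely active. MBL-deficient serum on its own tests this directly, because it retains that pathway and should give little lysis.

Next, C5 is cleaved and C5b6 must leave the microbe to assemble a pore on a chicken erythrocyte. Some complexes stay on the microbe, particularly in Gram-negative outer membranes, and others are inactivated by vitronectin or clusterin. Differences in this loss could reorder close neighbours. They are less likely to create a broad yeast advantage, since thick-walled Gram-positive bacteria also offer little accessible membrane, and mannan-rich yeast walls are excellent MBL ligands.

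Finally, the pore releases haemoglobin into the supernatant you read. A microbial haemolysin could add to that signal, but it would also act in deficient serum, and haemolytic bacteria would tend to narrow your gap.

I would read the ranking as it stands: the yeasts are the stronger activators of MBL-dependent complement under these conditions, and the alternative pathway is an unlikely explanation. Compare the microbial doses giving 50% lysis, and show your colleague the curves for deficient serum alone, adding those wells if you currently only mix the sera. State whether dose means cells or mass, since a yeast cell has roughly ten or more times the surface area of a typical bacterium.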